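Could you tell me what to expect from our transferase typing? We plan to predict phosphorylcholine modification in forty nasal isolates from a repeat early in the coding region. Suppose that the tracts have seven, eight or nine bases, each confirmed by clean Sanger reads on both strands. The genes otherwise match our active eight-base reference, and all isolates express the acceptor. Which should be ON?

Miscounted repeats are the usual worry, but your reads on both strands deal with that.

You are inferring function from a preliminary sign, the reading frame, which can flatter a protein that is complete but doesn't work. For that to happen here, an in-frame allele must encode something different from the proven enzyme. Eleven bases do so in one such transferase, where the added glycine eliminates detectable modification.

Your only in-frame length is eight, so every in-frame isolate encodes the very protein already known to be active. Apply the ordinary rule: predict ON for eight bases and OFF for seven and nine, and report the eight-base share as your predicted active fraction.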